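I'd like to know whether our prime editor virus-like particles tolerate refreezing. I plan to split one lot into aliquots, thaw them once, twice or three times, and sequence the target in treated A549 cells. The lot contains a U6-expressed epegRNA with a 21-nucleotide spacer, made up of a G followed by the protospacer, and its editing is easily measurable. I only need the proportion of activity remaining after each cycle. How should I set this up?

Run an ordinary stability comparison with the lot you have. Spacer length would deserve attention if you were designing a guide for maximum potency. In cultured cells, a mismatched G added ahead of the spacer costs MS2-loaded particles about three- to fivefold in editing at some targets, which makes the native 20 nucleotides the default for new designs.

Here, however, every aliquot comes from one lot and contains the same guide. Any cost of that G is already in your reference sample, and you have enough signal to see a decline. Rebuilding the guide would not tell you how this lot tolerates handling.

Use the once-thawed aliquot as the reference, and keep aliquot size and thawing conditions constant. Apply all the samples to the same plating of cells in a replicated dilution series, and harvest them together. Count correctly edited, indel-free reads, then express each result relative to the reference at the same volume. Stay below saturation, where a loss of activity will be visible.

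Keep your current guide and go ahead with the freeze-thaw test.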